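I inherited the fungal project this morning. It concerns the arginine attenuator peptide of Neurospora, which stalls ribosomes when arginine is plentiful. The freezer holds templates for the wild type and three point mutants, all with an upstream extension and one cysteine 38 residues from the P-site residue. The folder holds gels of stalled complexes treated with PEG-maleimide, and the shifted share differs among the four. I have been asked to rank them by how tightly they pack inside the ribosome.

My instinct is to call the weakest labeller the most compact, but residue 38 is probably outside the tunnel. Out there, labelling settles at a ceiling that belongs to each construct, and an extended chain can have a lower ceiling than a compact one. I could get the ranking backwards. Shielding by structure outside the ribosome might explain such ceilings, though that is untested. What I need is the distance at which each chain loses protection.

I will build single-cysteine versions of all four at 20, 25, 30, 35, 40 and 45 residues, adding positions if any series lacks a protected floor or a level top. I will hold arginine constant, isolate the complexes and give each 1 mM 5 kDa PEG-maleimide for two hours on ice. After quenching, precipitating peptidyl-tRNA and running gels, I will subtract background and compute f = shifted/(shifted + unshifted).

Then comes the decisive step. I divide each f by the plateau of its own series and note which two positions bracket one half. The farther out that interval lies, the more residues are hidden and the more compact the chain is.

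Protection ending in the low twenties would suggest extension, and in the low thirties compaction, but those guides rest on one bacterial peptide. I need compact and extended references on fungal ribosomes. For the extended one, I can try a compaction-blocking proline, or a chain ending just short of the complete motif on mRNA without a stop codon. I must check that the complete motif held that way keeps its boundary. As a rough check, at 3.5 Å per extended residue and 1.5 Å per helical residue, a 100 Å tunnel holds about 28 residues, or 34 if ten are helical.

Protected cysteines should also become reactive after RNase release, although perhaps only half will label. I will measure stalling separately, since it need not follow compaction. I won't claim a helix, because diffuse compaction would look the same.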